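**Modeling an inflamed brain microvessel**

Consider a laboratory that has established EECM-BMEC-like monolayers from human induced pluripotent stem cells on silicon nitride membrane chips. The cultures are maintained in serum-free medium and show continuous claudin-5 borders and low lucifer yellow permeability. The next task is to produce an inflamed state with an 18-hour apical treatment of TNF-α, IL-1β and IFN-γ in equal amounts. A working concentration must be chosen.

The 1 to 10 ng/ml familiar from other endothelia can be a hundredfold too high here, turning an activation experiment into a measurement of cell loss. As a guide, 10 pg/ml of each cytokine activates, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml removes cells. These landmarks derive from a single line and platform and need local confirmation.

Begin with a series of 0, 1, 10, 25, 50 and 100 pg/ml. Establish coverage first by examining each entire membrane alive under phase contrast, because holes discovered after fixation are easily blamed on staining.

Next, collect lucifer yellow for one hour and calculate Ps = Ct·V/(Ci·t·A). Here Ct and V are the collected concentration and volume, Ci is the input concentration, t is time and A is membrane area. Obtain endothelial permeability from 1/Pe = 1/Ps − 1/Pm, measuring Pm on coated, cell-free chips. Values up to 0.6 × 10⁻³ cm/min indicate tight barriers, and those above 1.5 × 10⁻³ indicate disruption.

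Adopt a concentration that raises ICAM-1 over same-day controls while preserving coverage and nuclear counts.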